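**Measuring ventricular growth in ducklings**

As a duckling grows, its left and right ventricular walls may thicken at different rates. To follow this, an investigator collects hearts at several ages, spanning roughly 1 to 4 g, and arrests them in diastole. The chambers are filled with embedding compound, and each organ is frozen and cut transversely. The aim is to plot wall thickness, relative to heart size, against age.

Fill each ventricle with half its predicted stroke volume. The full prediction, in millilitres, is 0.175 × M^1.05 for heart mass M in grams, so the amount to inject runs from about 0.09 mL at 1 g to 0.38 mL at 4 g. Remove any excess before cooling.

The compound serves only to define the cavities. A lifelike diastolic fill is roughly triple the recommended amount, and even double can rupture the thin right wall. The damage develops during freezing, probably as the compound expands against hardening muscle, so inspection at injection cannot rule it out.

The rule is empirical and should be checked for each new species, size range and freezing method. Section spare hearts from the youngest and oldest ages, looking for splits and escaped compound. Lower the fraction if walls tear, and exclude leaks before raising it for collapsed chambers. Keep the chosen fraction for all ages.

Measure only untorn hearts. For a comparative index, divide thickness by the equivalent diameter, 2 × √(A/π), with A the total section area.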